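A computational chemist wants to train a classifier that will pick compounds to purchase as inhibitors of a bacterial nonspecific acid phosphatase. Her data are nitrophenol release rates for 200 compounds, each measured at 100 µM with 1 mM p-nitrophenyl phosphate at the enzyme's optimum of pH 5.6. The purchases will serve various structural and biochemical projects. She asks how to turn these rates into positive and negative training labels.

Begin with the rate law, v = Vmax·S/(Km + S), where S is substrate concentration. A ligand can alter apparent Vmax and Km, and both effects may depend on pH. Thus R = v(compound)/v(vehicle) can exceed one in acid yet fall below one at pH 8. A single acidic measurement therefore cannot establish a negative label.

Remeasure every compound at pH 5.6 and 8, using alkali-quenched, blank-corrected rates and same-pH vehicles. Label it positive if either R is reproducibly below one, recording that pH without averaging. Reversal has little documentation, so these paired measurements must show whether it occurs here.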